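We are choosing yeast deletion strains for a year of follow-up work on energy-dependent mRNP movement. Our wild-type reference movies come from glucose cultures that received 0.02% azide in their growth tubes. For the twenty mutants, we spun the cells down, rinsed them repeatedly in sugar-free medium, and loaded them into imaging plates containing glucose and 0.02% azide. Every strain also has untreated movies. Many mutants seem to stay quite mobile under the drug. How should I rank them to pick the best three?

Most people would divide each mutant's slowing by the wild type's and pick the smallest ratios. That could select three perfectly ordinary strains, because your mutants were washed and your reference was not. Washing alone can take azide's effect on mRNP diffusion from roughly a two-thirds reduction to roughly one-third. Direct addition acidifies the cytosol more, which may account for the gap.

1. Repair the reference first. Run wild type and a few mutants through both deliveries side by side. The size of the wash effect rests on very few particle types, so measure it for your reporter rather than applying a correction factor.
2. Fix one protocol for the ranking. Pellet log-phase cells, wash five times in sugar-free medium with spins of one to two minutes, and resuspend in 2% glucose medium with 0.02% azide. Measure after 30 minutes, with wild type on every plate. Keep existing mutant movies only if their handling matches.
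3. Include untreated, starved and washed-then-refed samples at the same medium pH. The refed sample reveals what handling does without azide.
4. Record a frame every 0.5 seconds for a minute. Take K as the slope of ensemble mean square displacement over the first ten lags. Calculate slowing as 1 − K(treated)/K(untreated), and rank mutants against identically handled wild type.
5. For both deliveries and all shortlisted strains, measure ATP with luciferase, cytosolic pH with calibrated pHluorin, and cell volume. A mutant might stay mobile simply because it acidifies or shrinks less.
6. Titrate potassium sorbate to the measured cytosolic pH. In pH 5.0 medium, start with 2 mM for about pH 6.4 or 8 mM for about 5.9. Test shrinkage separately with 0.4–0.8 M NaCl.

If a matched control reproduces a strain's response, ATP loss is unnecessary to explain it. Give the year to strains whose difference survives identical delivery and remains unexplained by pH or volume.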